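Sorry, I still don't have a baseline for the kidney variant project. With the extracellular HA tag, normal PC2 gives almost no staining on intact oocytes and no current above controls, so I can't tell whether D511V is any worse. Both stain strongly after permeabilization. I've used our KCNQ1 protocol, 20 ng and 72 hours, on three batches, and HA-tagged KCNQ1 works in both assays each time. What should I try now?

Try 90 ng and seven days. PC2 stays mostly in the ER and looks silent at three to five days even at that dose, possibly because it reaches the surface slowly. KCNQ1 shows your assays work.

1. These conditions aren't widely established, so compare 30, 60 and 90 ng on days five and seven. Include spare oocytes, same-age water controls and untagged PC2 in case HA disrupts function.

2. Record from −100 to +60 mV in 100 mM NaCl with HEPES at pH 7.5, omitting calcium and magnesium because they reduce the current. Keep exposures brief and treat controls identically, since removing divalents also opens endogenous channels. Old oocytes can leak, so check that co-injecting dominant-negative D643K at 1:1 suppresses the current.

3. Stain on day seven too. If the signal stays low, delete the C-terminal ER retention region in both wild type and D511V, or coexpress PC1, which is better if native trafficking is your question. HRP chemiluminescence may detect what imaging misses.

4. Once wild type gives a clear baseline, compare D511V across three batches with a western for total protein.

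Expect D511V to lose most or all current. Normal surface signal would then suggest defective gating or conduction, while reduced signal suggests a folding or trafficking contribution.

If wild type stays silent, make gain-of-function F604P (30 ng, three to five days) or L677A/N681A, with and without D511V. Report any effect as specific to that engineered background, since F604P alters gating and can respond to PC1 in the opposite direction from wild type.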